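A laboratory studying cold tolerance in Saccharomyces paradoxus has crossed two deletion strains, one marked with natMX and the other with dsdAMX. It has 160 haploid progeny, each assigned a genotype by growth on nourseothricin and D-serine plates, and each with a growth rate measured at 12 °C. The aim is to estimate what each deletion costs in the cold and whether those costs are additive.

A plate records growth, from which genotype is inferred. On D-serine, growth also depends on uptake and nitrogen source, so carriers might fail and noncarriers might grow.

Let a fraction e of calls be flipped at random, with alleles balanced. If the true means are A for carriers and B for noncarriers, the scored groups average (1 − e)A + eB and (1 − e)B + eA. Subtracting gives (1 − 2e)(A − B). One miscall in ten thus removes a fifth of the effect, and likewise of the interaction. Yet each group loses as many members as it gains, so segregation stays 1:1. Parental controls test only two backgrounds and can also look perfect.

The genotype must therefore come from DNA. Run colony PCR on all 160 phenotyped stocks, combining flanking, cassette and native-gene primers so that the alleles give different product sizes. Include both parents and water. Repeat blanks, and restreak double-banded strains and check their ploidy. Retest plate disagreements from single colonies, then fit only resolved genotypes.

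For natMX, check about 30 strains, extending to all if an error is confirmed. D-serine calls can be far less accurate than antibiotic calls, but the evidence is limited, so measure e in this species from your own disagreements.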